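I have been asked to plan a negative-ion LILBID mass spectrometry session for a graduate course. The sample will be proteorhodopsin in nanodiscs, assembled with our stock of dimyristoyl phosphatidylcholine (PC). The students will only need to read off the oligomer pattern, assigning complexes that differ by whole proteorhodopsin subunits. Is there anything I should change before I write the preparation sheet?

Lipid choice would worry me if we had to separate close masses. Lipids that stay attached broaden peaks, and on empty discs dimyristoyl phosphatidylglycerol (DMPG) leaves about half as many as our PC, judged by width. It sharpens proteorhodopsin peaks too.

But the students are only counting whole subunits. Those steps are large, and the broader peaks from PC discs show the same proteorhodopsin complexes. Extra sharpness would not change their answer. I will keep our PC, check homogeneity by size exclusion as usual, and write the sheet that way.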